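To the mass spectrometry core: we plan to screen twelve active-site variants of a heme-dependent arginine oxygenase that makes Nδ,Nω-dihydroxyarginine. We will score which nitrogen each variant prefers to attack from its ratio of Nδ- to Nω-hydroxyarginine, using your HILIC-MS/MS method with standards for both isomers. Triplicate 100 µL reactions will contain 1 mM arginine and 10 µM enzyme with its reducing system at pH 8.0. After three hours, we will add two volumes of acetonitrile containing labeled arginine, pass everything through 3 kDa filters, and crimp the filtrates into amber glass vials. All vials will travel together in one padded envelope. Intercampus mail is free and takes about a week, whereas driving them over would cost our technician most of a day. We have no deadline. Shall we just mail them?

With no deadline, the week matters only if the samples change on the way. Continued enzyme turnover is unlikely after two volumes of acetonitrile and a 3 kDa filter. Amber glass deals with light, crimped caps limit evaporation, and padding should prevent breakage. A little solvent loss would not alter an isomer ratio anyway.

The products themselves worry me more. Both are hydroxyguanidines, which are susceptible to oxidation and are generally more stable cold and acidic. These would spend a week at uncontrolled temperature, with air, in an unacidified filtrate from a pH 8 reaction. The filter removes protein but can pass trace iron and small components of the reducing system, which together with oxygen can generate peroxide. Stopping the enzyme therefore doesn't necessarily stop the chemistry.

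Would sharing an envelope cancel any loss? It gives every vial the same exposure, but the score compares two different compounds. One has its hydroxyl on the substituted internal nitrogen and the other on a terminal nitrogen, so I have no grounds to assume equal decay rates. A common bias might preserve the ranking of variants while still reversing the apparent preference of some. Labeled arginine lacks the vulnerable group and would not track this loss, and fresh standards at the core would only quantify what survived. Triplicates could agree closely and all be biased.

I don't know that a week would distort the ratios, but the mailed samples alone would not tell me if it had. Establishing stability would take a separate shipment and comparison with fresh material, which is hard to justify to save one day on a single batch of 36 reactions.

I would have the technician drive them over on dry ice on the day they are prepared, for a prearranged prompt run. I am fairly confident that this is worth the day, even though unequal degradation in the mail is only a risk.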